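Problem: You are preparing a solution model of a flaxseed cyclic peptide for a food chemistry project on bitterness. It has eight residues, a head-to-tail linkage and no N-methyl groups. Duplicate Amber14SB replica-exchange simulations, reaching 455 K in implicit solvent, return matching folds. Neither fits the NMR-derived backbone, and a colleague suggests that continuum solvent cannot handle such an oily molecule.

Diagnosis: Matching duplicates cannot establish that, because both may be stuck behind one torsional barrier. Small rings sometimes change fold only when consecutive ψ angles turn over together, an event that can remain rare at 455 K.

Find which φ, ψ or ω angles disagree with NMR and see whether they ever switch and switch back. Next, extend the ladder upward until they do, changing nothing else. If the fold fades from the 300 K ensemble, suspect trapping. If it still dominates, the energy model is at fault. Also test simulated tempering and Amber96 ψ terms, one at a time.

Action: Build the model from varied protocols, which tend to share the true fold more than their mistakes.

1. In generalized Born solvent, give Amber96 and Amber14SB each a replica-exchange run (eight replicas, 1 μs each) and a tempering run (10 μs, 300–500 K).
2. Drop the first 10%, combine equal numbers of 300 K frames and align the backbones.
3. Apply HDBSCAN to the coordinate principal components covering 80% of the variance, and report the largest cluster's centroid.

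Support comes mostly from rigid designed rings, so verify this natural product against your NMR restraints.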